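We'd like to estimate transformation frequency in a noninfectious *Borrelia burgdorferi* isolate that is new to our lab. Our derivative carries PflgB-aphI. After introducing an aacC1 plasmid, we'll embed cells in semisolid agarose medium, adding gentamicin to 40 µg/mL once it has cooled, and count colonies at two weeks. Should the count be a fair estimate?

Heat damage to the drug can be dismissed, since you add it after cooling.

The untested part is whether your starting strain behaves like a typical one. Stocks gain and lose functions unnoticed, and the results inherit them. HepG2 cells, for instance, barely express the common enzyme NSD1, so knocking it down probably tells you little. You may have a gain instead, with parental colonies inflating your frequency.

In liquid, PflgB-aphI can increase gentamicin's inhibitory concentration fourfold, to 80 µg/mL, possibly because its enzyme accepts gentamicin poorly but usefully. Selection there needs at least 80. That evidence is from one background, so for your isolate in agarose it is a suspicion. First plate the marked parent, at full transformation density, on 40, 80, 160 and 320 µg/mL beside an aacC1 control. Choose a dose of at least 80 that leaves the parent's plates empty for two weeks while the control grows well.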